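Choosing antibodies for CDTA and alkali extracts of plant cell walls

In spikemoss walls extracted with CDTA and then NaOH, homogalacturonan (JIM5), galactan (LM5) and arabinan (LM6) signals can come mainly from the NaOH extract. JIM5 still binds there, even though alkali removes methyl esters. Probing only the CDTA extract for pectin can therefore miss most of the signal.

This holds in Selaginella moellendorffii and, on thinner evidence, a second spikemoss. The pectin may be associated differently with other wall components, or the wall may simply be hard for CDTA to penetrate.

A weak signal in one extract never shows that a polymer is absent from the wall, and the pattern depends on the material and epitope. CDTA releases pectin more readily in most land plants, yet galactan and arabinan signals peak in NaOH in the grass Brachypodium. Hemicellulose signals usually peak in alkali, but ripe mango and banana fruit give more mannan signal in CDTA. CDTA extracts of mango fruit and eggplant leaves also give substantial xyloglucan signal.

For spikemoss, extract 10 mg of alcohol-insoluble residue with 50 mM CDTA at pH 7.5, then 4 M NaOH with 0.1% v/v NaBH4. Probe both extracts with your pectin antibodies, including JIM5. This costs extra antibody but captures the signal that CDTA alone misses.

JIM5 binding after alkali shouldn't be assumed everywhere. It disappears from NaOH-treated banana embryo sections but persists in fruit KOH extracts, where LM19, which recognizes unesterified homogalacturonan, gives the stronger signal. To check for missed homogalacturonan, try LM19 alongside JIM5 on alkali extracts, and use LM19 there if only it binds.

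For untested species or tissues, pilot your pectin and hemicellulose antibodies on both extracts, comparing unsaturated signals per equal starting mass. Verify surprising signals by pretreating arrays with increasing doses of a polymer-specific enzyme, alongside buffer controls.

A stronger NaOH signal does not mean that most of the pectin was recovered. Spikemoss walls can retain most of their pectic sugars even after 24 hours in each solvent. Before calling pectin scarce, measure galacturonic acid in the starting material, extracts and residue.

The usual allocation still has its place. Leave out alkali extracts when measuring native methyl-esterification. Restricting hemicellulose antibodies to NaOH is right for the spikemoss named above, where that extract gives almost all their signal, and for material verified to behave likewise. Otherwise, drop an antibody from an extract only when its signal there is consistently negligible for your species, tissue and protocol. Until you know that, probe both.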